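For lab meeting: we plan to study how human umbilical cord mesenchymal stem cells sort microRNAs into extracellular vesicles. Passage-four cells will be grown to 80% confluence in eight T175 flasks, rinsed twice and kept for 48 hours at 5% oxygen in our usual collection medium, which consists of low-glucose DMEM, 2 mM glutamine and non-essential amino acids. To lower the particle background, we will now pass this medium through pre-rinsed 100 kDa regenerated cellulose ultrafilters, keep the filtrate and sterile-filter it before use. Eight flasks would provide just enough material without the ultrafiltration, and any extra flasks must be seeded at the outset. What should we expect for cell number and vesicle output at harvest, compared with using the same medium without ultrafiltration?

The outcome depends on whether a 100 kDa membrane removes anything the cells use. In medium containing serum or platelet lysate, ultrafiltration can remove lipoproteins, large proteins and bound growth factors, reducing growth and changing vesicle release. Your medium contains none of these. Its glucose, salts, vitamins and amino acids are all below about 1 kDa and will pass freely, leaving their concentrations and the osmolality essentially unchanged.

Adsorption is also unlikely to matter, because regenerated cellulose binds little and there are no dilute protein factors to lose. The filters could introduce glycerol or other wetting agents, but pre-rinsing deals with that, and the final sterile filtration covers the extra handling. Some carbon dioxide may escape and raise the pH, but the bicarbonate buffer will re-equilibrate in the incubator.

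Forty-eight hours without serum may slow proliferation or cause some cell death, and 5% oxygen may influence vesicle release and cargo. However, those conditions apply equally with and without ultrafiltration, so they are already included in your estimate of eight flasks. The cells also reach 80% confluence before they meet the filtered medium, so their expansion cannot be affected.

Nor can the filter remove any of your product, since the medium passes through it before the cells secrete anything. The total particle count could fall slightly if the untreated medium contributes background particles, but that would not be a loss of vesicles or their microRNAs. A defined, protein-free medium has no vesicles of its own to have inflated your previous yield, and the reduction in background may itself be small.

Having only just enough material leaves you exposed to ordinary variation between cultures, but this step gives no specific reason to expect a new shortfall.

Expect essentially the same cell number and vesicle output as with the untreated medium. I am confident of this, and would seed the eight flasks and proceed as planned.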